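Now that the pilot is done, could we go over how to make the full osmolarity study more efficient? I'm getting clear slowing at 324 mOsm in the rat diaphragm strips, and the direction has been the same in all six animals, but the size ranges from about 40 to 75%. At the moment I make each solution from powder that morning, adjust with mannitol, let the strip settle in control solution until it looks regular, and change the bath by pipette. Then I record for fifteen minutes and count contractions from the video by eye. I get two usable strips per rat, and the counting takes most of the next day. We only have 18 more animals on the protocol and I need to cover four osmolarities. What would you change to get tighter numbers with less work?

I'd standardise the time in mannitol and automate the counting. Rat diaphragm lymphatics are only reliably steady in mannitol for about 20 minutes, so if your control contains it, settling until the strip looks regular could be adding to your spread.

- Replace pipetting with warmed perfusion at about 2 ml/min, holding the bath within 0.2°C, because temperature and mechanical disturbance both alter frequency.
- Refrigerate a 10x salt stock, adding calcium and glucose on the day. Split one batch, add mannitol, and check each osmolarity.
- Standardise strip stretch, settle for 30 minutes in isosmotic, mannitol-free glucose solution, and require two consecutive five-minute rates within 10%.
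- Record five minutes of baseline in control, then fifteen in one test solution per strip, and normalise to that baseline. Use fixed early and late analysis windows, since hypo-osmotic solution can speed contractions before slowing them.
- Make a kymograph across the vessel in Fiji and detect contractions with a peak-finding script. Validate it against your hand-counted videos.

Try this on two rats, comparing sham changes in mannitol control and glucose-only solution to check your usable window. Then plan on about fourteen rats, leaving two spare. That gives seven strips per osmolarity if your time-matched control is one of the four. Give each rat's strips different osmolarities, balance the pairings, and include rat as a random effect.

Before using another animal, plot pilot slowing against baseline frequency and any recorded settling times, since either may explain some of the spread.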